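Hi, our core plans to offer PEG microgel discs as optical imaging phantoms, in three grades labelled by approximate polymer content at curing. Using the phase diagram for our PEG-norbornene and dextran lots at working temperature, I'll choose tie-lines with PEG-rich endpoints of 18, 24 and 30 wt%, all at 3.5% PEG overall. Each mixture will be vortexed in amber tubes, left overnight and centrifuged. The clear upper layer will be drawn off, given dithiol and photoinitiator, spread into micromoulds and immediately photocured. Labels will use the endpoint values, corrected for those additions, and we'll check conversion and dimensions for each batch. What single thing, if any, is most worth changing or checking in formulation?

We are taking a clear upper layer as evidence of a particular PEG concentration, so we need to ask whether it could look right while holding something else. The 3.5% overall figure seems low, but position along a tie-line sets the amounts of the phases, while the endpoints set their compositions. If we guess that the lower phase retains up to 1% PEG, the lever rule gives an upper phase of roughly 15 to 19% of the mass for the lowest grade and 9 to 12% for the highest. That is a modest yield, but micromoulds need little.

Could we be collecting the wrong phase, or an unseparated mixture? The dextran-rich phase is much denser, so PEG goes on top, and these long tie-lines are far from the critical point. Lot variation and temperature could shift the endpoints, but our diagram covers these lots at working temperature. The lower phase will be viscous, yet vortexing shortens diffusion distances, overnight standing allows equilibration, and centrifuging clears the droplets. Substantial entrained dextran would show as haze, while dissolved dextran should be scarce at such high PEG concentrations.

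Next we follow the layer to the mould. Dithiol and initiator change its composition, and we already correct for both. Premature curing is unlikely in amber tubes before those reagents go in. Evaporation could concentrate a thin film without spoiling its appearance, but immediate curing leaves little time for that, and our approximate grades start six percentage points apart. Later swelling would change the water content, though it cannot invalidate a label that refers to curing. Poor crosslinking or mould filling would appear in the conversion and dimension checks.

We are left with little risk of mislabelling at the precision we claim, and nothing in the formulation stands out as needing a change. We can make the three grades as planned.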